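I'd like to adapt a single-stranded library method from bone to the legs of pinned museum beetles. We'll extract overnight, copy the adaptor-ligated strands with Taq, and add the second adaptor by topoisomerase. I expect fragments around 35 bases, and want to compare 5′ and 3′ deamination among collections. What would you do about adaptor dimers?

Start by asking whether a method for clearing unwanted molecules could also alter the ones you are scoring. When a treatment overreaches, its losses pass for real negatives. Bacteria given EDTA to improve a probe's access can stop binding that probe altogether, possibly because the surface it recognises has been peeled away.

With fragments too short for size selection, the obvious candidate is a uracil adaptor digested by UDG and APE 1. However, deamination puts uracil in your inserts too. In ancient DNA, this approach wipes out the 3′ C-to-T signal despite the copying step, leaving 5′ damage, yield and mapping rate unremarkable. I suspect your beetles would behave likewise, giving a false difference between ends.

Use a short, HPLC-purified, 5′-phosphorylated first adaptor containing an abasic dSpacer in place of uracil, with neither enzyme, and keep the PCR uracil-tolerant. That should retain damage at both ends. Single legs may yield so little DNA that dimers break through, so run a blank and titrate the input. Before resorting to digestion, sequence one extract prepared both ways and see whether its 3′ signal falls.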